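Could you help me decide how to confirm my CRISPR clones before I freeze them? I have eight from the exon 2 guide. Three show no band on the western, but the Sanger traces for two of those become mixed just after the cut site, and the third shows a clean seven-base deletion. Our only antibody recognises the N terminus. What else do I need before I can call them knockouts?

You need to resolve every allele and check that no shortened protein remains. Freeze two or three vials of each candidate now, though, and validate afterwards.

- Mixed traces starting at the cut usually mean different indels on different alleles. Analyse them against a parental trace with ICE or TIDE, looking for only frameshifts and no wild type. If unclear, use amplicon sequencing. Reclone if there are more alleles than gene copies.
- The seven-base deletion is a frameshift, but a clean trace could mean either identical alleles or a larger deletion that removed a primer site on the other. Run a PCR spanning 2 to 5 kb, and copy-number qPCR if that shows only one product.
- Your antibody could miss protein made by exon skipping or a downstream start. Run RT-PCR from exon 1 to a later exon and sequence the products, especially if exon 2 contains the start codon or its length is divisible by three. A C-terminal antibody or targeted mass spectrometry checks for the protein itself.

I'd call a clone a knockout once all alleles are disrupted and either downstream protein or a known function is absent. Carry two or three forward, with an unedited clone from the other five if there is one. Test for mycoplasma before banking, and confirm any phenotype by re-expression.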